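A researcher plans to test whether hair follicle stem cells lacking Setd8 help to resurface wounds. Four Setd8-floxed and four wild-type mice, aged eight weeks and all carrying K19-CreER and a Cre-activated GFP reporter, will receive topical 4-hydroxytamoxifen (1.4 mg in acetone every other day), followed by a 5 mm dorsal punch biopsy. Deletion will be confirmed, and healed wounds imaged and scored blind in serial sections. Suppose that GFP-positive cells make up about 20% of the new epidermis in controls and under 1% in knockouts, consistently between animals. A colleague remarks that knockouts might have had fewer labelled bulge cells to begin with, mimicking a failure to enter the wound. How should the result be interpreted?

Let's put a size on the colleague's suggestion. We have 20% against less than 1%, so if contribution scales roughly with the number of labelled cells, the knockouts would need to start with over twenty times fewer. Both groups have the same Cre driver, reporter, age and dosing, and loxP sites at Setd8 give us no reason to expect poorer recombination at the reporter. Topical delivery might vary by something like twofold, but it would hardly produce a twentyfold gap that follows genotype in every animal.

There is a more biological version of the worry: cells could be labelled equally and then disappear because they have lost Setd8. We expect that loss to hurt mainly when cells divide, and at eight weeks dorsal follicles are normally in a long resting phase, with a largely quiescent bulge. Some attrition is possible, especially with prolonged dosing, but losing over 95% before wounding is unlikely. It would also be an effect of the deletion itself. We can check it cheaply by counting green bulge cells in the excised punch or in follicles away from the wound.

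We should also be careful about the word "enter". We are looking at healed skin, so cells that never left the follicle look the same as cells that set out and then arrested or died. Given the role of Setd8 in the cell cycle, failure to expand and survive is the likelier route, and we would need early wound sections to claim a migration defect.

We can therefore take the result as showing that Setd8-deficient bulge cells make almost no lasting contribution to the new epidermis, whereas their normal counterparts supply about a fifth of it. Unequal initial labelling is not a credible explanation for a difference this large. The knockout wounds are resurfaced by unlabelled cells, such as those of the surrounding epidermis.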